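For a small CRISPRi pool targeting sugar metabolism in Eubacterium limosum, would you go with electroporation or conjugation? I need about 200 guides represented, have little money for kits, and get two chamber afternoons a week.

I would use electroporation. It is the better established route in E. limosum, needs no kits beyond plasmid preparation, and lets you freeze competent cells to suit your chamber slots. Aim for 10,000 to 20,000 transformants, giving 50 to 100 per guide.

As a starting point, harvest cells at OD600 0.3 to 0.5, wash them two or three times in cold, anoxic 270 mM sucrose, and concentrate about a hundredfold. Pulse 50 µL with 1 µg of salt-free plasmid in a 1 mm cuvette at about 1.8 kV, 200 Ω and 25 µF. Recover for four to six hours at 37 °C, plate on selection, and allow about a week. Pulse at the start of an afternoon so that you can plate before leaving, since days of recovery would skew the pool.

Pilot with the actual CRISPRi backbone, because large plasmids often transform worse. At 1,000 colonies per pulse, simply pool 10 to 20 pulses. Below a few hundred, try growth with glycine to weaken the wall, or DNA from a dam/dcm-negative host. I would turn to conjugation only if those fail or a neighbouring lab already has it working.

Keep dCas9 uninduced and build the pool on a nonsugar substrate such as lactate, or you may lose your most interesting guides. Include nontargeting controls, freeze the scraped colonies directly, and sequence the starting pool.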